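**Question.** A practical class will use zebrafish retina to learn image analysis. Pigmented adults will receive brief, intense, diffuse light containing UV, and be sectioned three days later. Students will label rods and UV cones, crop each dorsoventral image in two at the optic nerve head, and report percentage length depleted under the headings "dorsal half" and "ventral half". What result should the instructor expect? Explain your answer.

**Model answer.** The exercise treats the two pieces on either side of a visible structure as halves, without establishing that they are equal. Wherever such a boundary is displaced, the larger piece takes in territory belonging to the opposite half. A narrow feature near the middle can then change sides almost entirely.

Here the larger piece is the dorsal one, because the nerve leaves the eye ventrally. The narrow feature is the band of rod loss, which under these conditions lies mainly below the midpoint but above the nerve. Students should therefore find predominantly "dorsal" rod damage, although the lesion extends roughly three to four times farther ventrally from the true centre. Percentages correct for the unequal lengths but leave the band in the wrong column. UV cone lesions really do extend farther dorsally, a fact about that subtype which geometry could not predict, so the class may wrongly decide that both cell types favour the same half.

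To make the headings true, students should trace the uncropped arc, of length L, and split it at L/2. For each subtype they should record the ventral and dorsal lesion borders, a and b, as distances from the ventral margin. Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). Each is reported as a percentage of L/2, with the nerve marked only for reference.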